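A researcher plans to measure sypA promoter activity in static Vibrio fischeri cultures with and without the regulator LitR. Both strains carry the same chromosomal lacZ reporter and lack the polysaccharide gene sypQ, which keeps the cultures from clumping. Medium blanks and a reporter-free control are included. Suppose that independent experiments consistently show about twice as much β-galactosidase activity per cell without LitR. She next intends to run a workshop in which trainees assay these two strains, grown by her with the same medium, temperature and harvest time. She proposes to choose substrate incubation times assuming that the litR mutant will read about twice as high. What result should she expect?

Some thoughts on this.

The workshop repeats a comparison that has already been reproduced, using the same strains, grower, medium, temperature and harvest time. LitR responds to quorum signalling, so its effect could vary with cell density or aeration, but keeping the same static cultures and harvest point leaves little room for that. Clumping could distort both sampling and optical density, but both strains lack sypQ. Background activity and medium colour are covered by the reporter-free control and blanks, and bioluminescence is far too faint to disturb an ordinary absorbance reading.

The remaining distinction is between activity per cell and raw colour, which also depends on how many cells enter the assay. A density difference of 20% either way would turn a twofold difference into roughly 1.6-fold or 2.4-fold. That would barely affect the choice of incubation time, and the usual normalisation removes it.

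The assay's range is also generous compared with the effect. With ONPG, an incubation that brings the LitR-positive strain to an absorbance of about 0.3 would bring the mutant to about 0.6, both comfortably measurable and with little substrate consumed. Trainee errors of 10 to 20% in pipetting or timing would add scatter without usually hiding a twofold difference.

She can expect, with good confidence, that the litR mutant will show about twice the β-galactosidase activity per cell and reach a given colour in about half the time at equal cell input. She should go ahead and choose the incubation times as proposed.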